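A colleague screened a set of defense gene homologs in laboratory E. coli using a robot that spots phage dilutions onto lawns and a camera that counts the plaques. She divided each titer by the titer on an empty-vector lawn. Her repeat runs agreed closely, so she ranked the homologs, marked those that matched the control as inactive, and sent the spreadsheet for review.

A plaque can still form when each infected cell releases fewer phage, so even precise automated counts can understate defense. Before ranking, she should measure multiplication in liquid for every pair. She should infect equally dense, equally fast-growing defense and control cultures at 0.001 to 0.01 phage per cell, then sample once the control has amplified at least a hundredfold but before it plateaus. After titering cell-free samples on a defense-free strain, she can compare homologs within each phage by log10(control titer / defense titer), using three biological replicates. Meanwhile, "inactive" should read "no reduction in plating efficiency."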